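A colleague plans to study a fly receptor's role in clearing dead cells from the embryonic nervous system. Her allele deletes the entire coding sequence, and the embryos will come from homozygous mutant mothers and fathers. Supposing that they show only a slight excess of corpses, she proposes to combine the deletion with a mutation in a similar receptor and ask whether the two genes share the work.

The plan is sound. A reviewer should question a redundancy argument when the supposed null could still encode something. That concern applies to drpr^Δ5, which spares the coding sequence and gives bands matching short Draper isoforms in adult heads, although their identity remains uncertain. It also applies to the frameshift drpr^CR1, which retains short isoforms. With such alleles, a blot and a cross to a deficiency should precede the search for a partner.

Her deletion leaves no coding sequence from which any isoform could be made. The mothers lack the gene too, so they cannot load its RNA or protein into the egg. Whatever clearance remains therefore happens without this receptor, and testing for residual activity would not change the next experiment.

She should collect stage-matched embryos of wild type, each single mutant and the double mutant, and count corpses blind to genotype. A much stronger defect in the double than the single mutants predict would support overlapping roles. I recommend that she begin the crosses as proposed.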